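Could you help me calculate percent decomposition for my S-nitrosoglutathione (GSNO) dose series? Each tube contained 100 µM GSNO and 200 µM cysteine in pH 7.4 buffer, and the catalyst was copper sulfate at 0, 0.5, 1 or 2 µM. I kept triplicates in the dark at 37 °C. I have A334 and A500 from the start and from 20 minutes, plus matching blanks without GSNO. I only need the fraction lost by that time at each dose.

Most people would compare the starting and final absorbances, and that is the right approach here.

It becomes unreliable when a thiol is mixed with roughly 10 µM or more selenite. Secondary products can then raise A334 after the GSNO has gone, making a completed reaction appear about half done even after A500 is subtracted. Your catalyst is copper sulfate, and your tubes contain no selenite to form those products. You can use the readings you have.

1. Calculate A334 − A500 for every sample and blank at both times. This removes any flat baseline offset.
2. Subtract the matching blank from each sample to allow for the buffer, cysteine and copper. Call the results A_start and A_20, and correct for dilution if you added any appreciable volume between readings.
3. Check that A_start is near 0.09 for a 1 cm path. A much smaller value suggests a degraded stock, a dilution error or a reaction that began before your first reading.
4. Calculate percent decomposition as 100 × (A_start − A_20)/A_start for each tube.
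5. Plot the individual values and their mean against copper concentration, and give the standard deviation. An absorbance error of 0.002 amounts to about two percentage points, so avoid interpreting very small differences.
6. Show the tubes without added copper alongside the others. They account for loss caused by cysteine and trace metals in the buffer. Keep chelators such as DTPA out of the copper tubes in any repeats, since they would suppress the catalysis you are measuring.

Label the result as the percentage of S-nitrosothiol decomposed at 20 minutes, because GSNO can pass its nitroso group to cysteine and both forms absorb near 334 nm. If several doses approach 100%, report them all as essentially complete by then, without implying that their rates are equal.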